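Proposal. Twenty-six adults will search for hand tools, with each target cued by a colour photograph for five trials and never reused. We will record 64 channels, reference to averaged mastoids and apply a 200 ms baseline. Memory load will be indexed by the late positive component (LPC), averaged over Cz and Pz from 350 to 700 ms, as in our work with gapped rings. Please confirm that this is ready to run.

Review. The stimuli have changed while the scoring has stayed the same. A fixed window collects whatever activity falls inside it, so the same calculation need not measure the same thing with new material.

Unlike rings, object photographs can elicit a late frontocentral negativity, for reasons that remain unresolved. Repetition reduces it, pushing voltage up. Your window also takes in the N400, which tends to become less negative after the first presentation. Both changes would be counted as a growing LPC, and you would report that load increases as a tool is learned.

The recording can stand, but please revise the analysis so that the label follows from polarity and topography. Specify an initial inspection of Fz, Cz, Pz and the 475–700 ms map, collapsed over repetitions. If this shows a sustained frontocentral negativity, score its signed mean at Cz alone, and state in advance that higher voltage means a reduced slow wave. Measure the N400 (350–450 ms, sites from the collapsed map) and N2 (200–250 ms, Cz) as separate outcomes.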